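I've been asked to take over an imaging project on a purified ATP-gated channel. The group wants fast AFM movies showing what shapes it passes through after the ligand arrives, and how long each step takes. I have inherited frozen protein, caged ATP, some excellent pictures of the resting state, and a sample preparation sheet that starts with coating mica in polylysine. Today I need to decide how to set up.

That sheet suits still pictures, but I need subunits that can move. Firm adhesion might stretch a response of seconds into minutes and tempt me to add excess ATP.

I'll start with uncoated mica, pretreated for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0, then rinsed. After adsorbing protein, I'll uncage mid-scan. I can live with wandering particles, since aligning and averaging about ten from each moment restores detail. This channel may behave differently from P2X4, so I'll compare surfaces and keep the loosest usable one.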